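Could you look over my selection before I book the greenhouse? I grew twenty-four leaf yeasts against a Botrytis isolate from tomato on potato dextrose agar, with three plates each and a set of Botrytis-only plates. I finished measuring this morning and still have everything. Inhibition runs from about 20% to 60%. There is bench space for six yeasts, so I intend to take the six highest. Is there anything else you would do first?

Taking the highest six could give you six yeasts that merely pause Botrytis while the ones that kill it go in the bin. Lysis can follow expansion, so a large colony may be dead. Here is what I would do.

1. Keep all the plates, including the unimpressive ones, and note any paling of the mycelium.

2. Put a same-sized plug from each onto fresh agar, sampling a fixed position away from the yeast. This is the essential addition.

3. When the Botrytis-only plugs have grown well, measure growth beyond each plug and calculate 100 × treated/control. Values near zero suggest killing. Check that replicates agree, and distrust a zero if yeast grew out.

4. Repeat with another Botrytis strain, which may survive quite differently. Run a non-antagonistic yeast against both, since your lower scores could be just the effect of a neighbor.

5. Choose yeasts that sharply reduce regrowth of either strain and inhibit the other beyond that control. Complete the six with other killers and your best reversible inhibitors, checking identity and safety.

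Killers have not been shown to protect plants better, so compare both kinds on your bench.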